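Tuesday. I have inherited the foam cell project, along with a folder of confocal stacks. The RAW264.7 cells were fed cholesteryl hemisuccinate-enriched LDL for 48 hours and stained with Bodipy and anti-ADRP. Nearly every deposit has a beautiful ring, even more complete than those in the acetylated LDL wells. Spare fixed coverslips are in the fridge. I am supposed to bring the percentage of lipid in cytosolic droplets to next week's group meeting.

I could total the ringed volume today, but I would be assuming the compartment. With this cargo, ADRP can form excellent rings around lipid that appears to be endolysosomal, so I could mislabel most of the signal. I cannot tell whether the protein sits on endolysosomes or on unresolved neighbors.

I need to see whether these very deposits have a lysosomal membrane. I will stain the spare coverslips for LAMP-2, ADRP and Bodipy together, then draw profiles through single slices. A Bodipy core between two LAMP-2 peaks counts as endolysosomal however good its ADRP ring looks. My threshold must leave the acetylated LDL droplets negative.

For each cell, the droplet percentage will be 100 times the volume with ADRP but no LAMP-2 ring, divided by total Bodipy volume. Double-positive and unresolved objects get separate columns.

The evidence is narrow and other groups' findings are mixed, so our own coverslips must decide. Until then, my slide will say "ADRP-decorated neutral lipid structures, compartment unassigned, probably endolysosomal."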